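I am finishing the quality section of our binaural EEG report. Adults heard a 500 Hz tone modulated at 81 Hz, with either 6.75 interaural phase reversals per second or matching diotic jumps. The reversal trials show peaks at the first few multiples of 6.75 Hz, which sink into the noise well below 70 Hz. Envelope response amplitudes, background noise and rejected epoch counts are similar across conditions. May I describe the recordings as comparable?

Yes, you may. This comparison can mislead with modulation near 40 Hz, where a harmonic of the reversal response shares the envelope bin and may be strong enough to inflate it. You modulated at 81 Hz, and your harmonics disappear well before reaching that bin or its neighbors at 74.25 and 87.75 Hz. The envelope response is therefore a reasonable quality check. Calculate each listener's amplitude difference between conditions, report the mean and confidence interval alongside noise levels and rejection rates, and continue with your main analysis.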